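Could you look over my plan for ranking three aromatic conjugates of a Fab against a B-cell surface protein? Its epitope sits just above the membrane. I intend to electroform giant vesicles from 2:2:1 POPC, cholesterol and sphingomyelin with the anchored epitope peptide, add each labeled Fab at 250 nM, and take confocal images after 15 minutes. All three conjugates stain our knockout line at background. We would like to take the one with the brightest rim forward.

Your brightest rim could belong to the conjugate that likes lipid most. Aromatic groups can bind bare bilayers without an epitope, and cholesterol encourages this, probably because its small headgroup leaves hydrophobic sites exposed. Your knockout cells cannot rule this out, since their glycocalyx probably shields them. Give the vesicles a coat before ranking anything.

First, make peptide-free batches containing 0 to 5 mol% DSPE-PEG2000, with the remainder at 2:2:1. Find the stickiest conjugate on the uncoated batch, then run it and the unmodified Fab across the series under your planned conditions. Divide equatorial rim intensity by background for at least 20 vesicles per condition.

Keep the lowest PEG content at which the two proteins read alike. Expect roughly 3 mol%, although that figure comes from a single Fab and yours may differ.

Next, remake that mixture with one peptide per 250 lipids, added before electroformation. Rank only conjugates that label these vesicles while leaving both peptide-free and alanine-mutant versions dark, and confirm your choice on antigen-positive cells.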